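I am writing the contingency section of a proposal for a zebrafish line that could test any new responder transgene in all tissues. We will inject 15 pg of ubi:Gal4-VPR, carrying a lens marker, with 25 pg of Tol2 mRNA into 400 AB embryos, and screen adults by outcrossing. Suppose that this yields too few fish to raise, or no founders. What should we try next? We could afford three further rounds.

The line you describe must carry an active foreign regulator in every cell for life. Whenever a transgene's product burdens its host, raising and breeding the carriers can filter out the very animals that express it well. The shortage then resembles inefficient delivery, and invites repeats that fail in the same way.

Your driver imposes just such a burden. At that dose with Tol2, expect practically all embryos to die by day five, and any exceptions probably to express little. QF-VPR is tolerated by most embryos under those conditions, which implicates Gal4's DNA-binding domain, although its toxicity is unexplained. A gentler activation domain is no assured escape, as ubiquitous KalTA4 can also fail to give founders.

Spend the money on a different construct, preferably from the outset. Use QF-VPR with QUAS responders, and put it under a heat-shock promoter, because even ubiquitous QF-VPR lines are hard to obtain and may be weak. You can then induce broad expression when you need it, starting with one-hour shocks at 37°C from day two. Keep founders whose offspring stay healthy, show a bright reporter after induction, and produce the intended effect with a known responder.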